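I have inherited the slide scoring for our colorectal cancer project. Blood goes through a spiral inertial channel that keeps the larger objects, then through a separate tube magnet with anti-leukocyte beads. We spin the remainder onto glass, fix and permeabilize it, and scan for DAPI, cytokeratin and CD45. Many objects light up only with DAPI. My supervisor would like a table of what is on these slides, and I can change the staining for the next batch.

I could order more lineage antibodies, but they only help if these objects are whole cells. A bare nucleus could follow the large fraction through the spiral and then escape the beads, having no surface antigens. Such nuclei might be my biggest class, easily outnumbering erythroblasts.

I therefore need fluorescent concanavalin A to mark nuclear envelope glycans, plus CD16, glycophorin A, CD41 and brightfield. Permeabilization would let the lectin into every cell, so I will try it before fixation. I will titrate it on intact cells and isolated nuclei and check that they remain distinguishable on finished slides.

Among cytokeratin-negative objects, lectin alone will mean a bare nucleus, provided I see no cytoplasm. CD45/CD16 alone will mean a leukocyte, glycophorin A alone an erythroblast, and a continuous CD41 rim alone, with suitable morphology, a megakaryocyte. Everything else stays unclassified. I will tabulate counts per milliliter of blood and fractions of background, with healthy blood alongside.

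The expected proportions have little evidence behind them and may differ in a spiral. For old slides, I can only write "probably a mixture led by bare nuclei, unconfirmed."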